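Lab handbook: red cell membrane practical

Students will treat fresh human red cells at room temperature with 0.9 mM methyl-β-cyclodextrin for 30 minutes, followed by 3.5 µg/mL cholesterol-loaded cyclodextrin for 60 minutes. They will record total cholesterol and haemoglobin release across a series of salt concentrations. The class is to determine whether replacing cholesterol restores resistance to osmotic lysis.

1. Use the regimen as written. It leaves cholesterol-enriched rim domains missing and filterability poor, which matters in deformability experiments. This practical tests osmotic resistance, which it does restore.
2. Prepare untreated, depleted and repleted tubes, plus a cyclodextrin–cholesterol control with unaltered content, to reveal handling effects.
3. Assay bulk cholesterol, because this shows how much was removed and replaced.
4. Plot lysis against salt concentration and find each midpoint, so the tubes can be compared.
5. Report osmotic resistance as restored when the repleted midpoint matches the untreated one.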